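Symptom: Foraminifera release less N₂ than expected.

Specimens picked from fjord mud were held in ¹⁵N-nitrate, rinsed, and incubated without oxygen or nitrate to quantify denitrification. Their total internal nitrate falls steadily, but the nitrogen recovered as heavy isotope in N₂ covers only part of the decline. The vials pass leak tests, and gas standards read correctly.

A total nitrate assay counts both isotopes, whereas a ¹⁵N product measurement counts only the labeled share. Field specimens arrive with nitrate inside them, and rinsing leaves it there. If that nitrate makes up half the loaded store, your yield reads half its true value, however pure the tracer.

To diagnose this, extract at least three groups of loaded, rinsed, time-zero specimens by repeated freezing and thawing. Measure total nitrate and ¹⁵N-nitrate in the same extracts, allowing for adhering water, and calculate f = ¹⁵N-nitrate / total nitrate.

Then recalculate from the amounts of gas formed:

N₂ yield = (excess ²⁹N₂ + 2 × excess ³⁰N₂) / (f × total nitrate consumed).

This requires a steady f, so verify that the specimens took up no nitrate during incubation. Investigate leakage or assimilation only if corrected gas, nitrite, and ammonium together still fall short.

If no starting specimens survive, report the yield based on tracer enrichment as a lower bound and show how it changes across plausible values of f. Another species' enrichment cannot substitute for your own.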